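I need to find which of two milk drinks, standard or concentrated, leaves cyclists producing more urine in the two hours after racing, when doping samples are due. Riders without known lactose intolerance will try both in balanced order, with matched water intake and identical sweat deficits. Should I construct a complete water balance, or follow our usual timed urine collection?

Unequal dehydration is the obvious worry, but the deficits are matched.

What catches my attention is that only one outflow would be observed. Trouble comes when everything unobserved is then treated as kept. After hard exercise, concentrated milk can be malabsorbed even by apparently tolerant riders, and extra stool can cancel or reverse a supposed retention advantage. A hydration comparison would need stool measured for each drink.

That may well happen here, but I'm asking about urine itself. Water diverted through the bowel is already reflected in what reaches the cup, and measuring it couldn't change that volume. I'll use the timed collection: empty bladders at the start, collect every void for two hours, and compare volumes within riders.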